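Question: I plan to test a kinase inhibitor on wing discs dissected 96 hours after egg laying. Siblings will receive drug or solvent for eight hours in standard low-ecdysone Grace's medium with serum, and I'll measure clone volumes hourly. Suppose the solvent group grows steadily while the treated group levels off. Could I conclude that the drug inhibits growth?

Best answer: A plateau in an explant can arise because the body is no longer there to remove something that restrains growth. In discs taken at about 72 hours, adenosine probably has that effect, and adenosine deaminase at about 8.3 ng/ml is worth testing before interpreting a stall.

The concern applies when the medium cannot sustain the tissue by itself. Your discs are a day older, at a stage this medium was developed for, and can grow without the enzyme. Steady growth in your controls would agree with that.

Yes, you could attribute the slowing to the drug. Keep the standard recipe, match the solvent concentrations, and compare rates across independent discs.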